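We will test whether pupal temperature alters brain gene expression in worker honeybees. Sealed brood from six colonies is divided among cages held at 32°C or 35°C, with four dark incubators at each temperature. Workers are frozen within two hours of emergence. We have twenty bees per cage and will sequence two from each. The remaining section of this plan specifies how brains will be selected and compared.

These workers are at most two hours into adult life. The division of caged agemates into nurse-like and forager-like states develops over days, and around day 8 it would warrant hydrocarbon profiling before brain selection. Our bees have had no time to diverge that way, so that classification is unnecessary. We will choose brains at random within cages, balance temperatures across library batches, and fit expression ~ temperature + batch, with colony, incubator and cage as random effects. Genes will be reported at a 5% false discovery rate.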